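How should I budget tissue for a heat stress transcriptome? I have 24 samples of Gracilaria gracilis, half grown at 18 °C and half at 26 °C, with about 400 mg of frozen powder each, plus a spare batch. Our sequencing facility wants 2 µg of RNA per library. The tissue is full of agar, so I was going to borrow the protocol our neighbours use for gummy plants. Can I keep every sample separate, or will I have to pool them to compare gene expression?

You can probably keep them separate, but that depends on the extraction. Protocols for gummy plants usually rely on CTAB and lithium chloride. With an agar-producing red, that could leave you short and force you to pool away your replicates. Quick guanidine lysis and a silica column typically recovers four or more times as much, often around 10 µg per portion, and generally in better condition.

Agar alone is no reason to use CTAB or a specialist polysaccharide kit. CTAB mainly helps with browns, which are loaded with phenolics and alginate. Reds have fewer interfering compounds, so stopping RNases quickly probably matters more, while long handling and precipitation lose RNA.

Use an ordinary plant RNA column kit, or do this:

1. Vortex 150–200 mg of frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
2. Centrifuge for five minutes at 15,000 g at room temperature.
3. Mix the clear supernatant with an equal volume of absolute ethanol, load a silica RNA column and spin for one minute at 8,000 g.
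4. Wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol, spinning the same way each time.
5. Spin dry for five minutes at 13,000 g and elute in 20 µL of water.
6. Treat with DNase before library preparation.

This advice rests on few species, and season and condition may change the outcome, so first run your spare batch in triplicate, alongside the borrowed protocol if you like. Among methods that give enough, choose on integrity, looking for a 28S/18S ratio of at least 1.0. Absorbance ratios should be near 2, but they can mislead below roughly 80 ng/µL.

If the pilot comfortably clears 2 µg after DNase, budget one portion per library and keep the rest as backup.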